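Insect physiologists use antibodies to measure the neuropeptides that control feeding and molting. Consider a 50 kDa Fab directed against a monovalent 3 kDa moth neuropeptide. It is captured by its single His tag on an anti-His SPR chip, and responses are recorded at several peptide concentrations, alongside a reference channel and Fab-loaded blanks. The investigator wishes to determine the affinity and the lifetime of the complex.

Curve shape should decide the analysis. Peptide binding can apparently detach some captured Fab, and a 1% loss here cancels about one sixth of the saturating signal. Blanks lack peptide and cannot remove this effect. Its signs, once referencing is complete and reference binding excluded, are falling association curves or negative tails that become stronger with concentration. In their absence, global 1:1 fitting is appropriate.

When they occur, a global fit tends to understate the lifetime, so treat the phases individually. Truncate association before the decline and fit R = Req × (1 − exp(−kobs × t)). The gradient of kobs versus molar concentration is ka. Describe dissociation, from the end of injection, by R = A × exp(−kd × t) + offset, permitting a negative offset to represent missing Fab. The mean lifetime is 1/kd, and KD is kd/ka.

This approximation rests on limited evidence. Test it by varying the fitted intervals and withholding the highest concentration, and disclose all omissions. If the estimates change, repeat the measurement with a more stable attachment, such as biotin capture.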